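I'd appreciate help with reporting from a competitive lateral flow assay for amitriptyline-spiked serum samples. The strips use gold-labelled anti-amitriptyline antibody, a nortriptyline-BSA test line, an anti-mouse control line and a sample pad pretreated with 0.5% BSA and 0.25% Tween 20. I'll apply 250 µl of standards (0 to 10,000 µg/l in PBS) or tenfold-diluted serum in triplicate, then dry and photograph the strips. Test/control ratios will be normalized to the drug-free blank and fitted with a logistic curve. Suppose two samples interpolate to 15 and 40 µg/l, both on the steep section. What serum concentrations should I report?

In a competitive strip, drug in the sample occupies the gold-labelled antibody and prevents its capture at the test line, so the test/control ratio falls as concentration rises. The logistic curve converts that ratio into the concentration in the liquid applied, which here is diluted serum. Standards and samples both use 250 µl, so volume needs no correction.

Amitriptyline binds serum proteins, which could make samples read low against PBS standards. However, tenfold dilution releases much of the bound drug, and both run through the same BSA and Tween pad, which narrows the difference further. Any remaining bias will show directly as recovery against your known spikes. Both readings also lie on the steep section, where interpolation is most precise.

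Multiply by ten and report **150 µg/l and 400 µg/l** (equivalently, 150 and 400 ng/ml) as the measured serum concentrations. Give each with its triplicate standard deviation, also multiplied by ten, and its percentage recovery, and state that calibration was in PBS.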